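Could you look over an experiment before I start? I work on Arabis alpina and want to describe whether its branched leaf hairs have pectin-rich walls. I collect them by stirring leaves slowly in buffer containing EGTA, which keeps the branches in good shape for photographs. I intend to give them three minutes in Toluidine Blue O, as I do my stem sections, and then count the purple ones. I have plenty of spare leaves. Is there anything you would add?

The change that matters most is to allow an hour or more in the stain. Gently stirred Arabidopsis hairs are mostly pale at five minutes yet pinkish purple by sixty, probably because dye is slow to penetrate an unharmed wall. If yours behave similarly, three minutes would wrongly suggest that they lack pectin or that EGTA stripped it out. That timing is not established for Arabis, so measure it first.

Wash the hairs into phosphate-buffered saline and pipette 20 µL portions with a cut tip. Give each 20 µL of 0.02% (w/v) aqueous dye, and keep them dark for 5, 30, 60 or 120 minutes. Mount them and tally pinkish purple, faint and clear hairs. Adopt a time beyond which the purple share no longer grows.

Vortex some spare leaves with glass beads in chelator to provide a dye check. Such hairs color in about five minutes in Arabidopsis, which does not mean they hold more pectin. Also try Ruthenium Red on your stirred hairs. Consider pectin loss only if that and the long incubation both stain weakly, and verify it by chemical analysis.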